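# CO8 disappears during root assays

On Medicago truncatula roots, about half of the applied chitooctaose (CO8) disappears from the surrounding solution within 10 minutes. A dose-response curve plotted against the applied concentration therefore describes only the starting dose. Fragments of four or more sugar units are also active, so losing half the CO8 need not halve the stimulus.

To slow the loss, pretreat roots for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor, and keep it present at 1 mM with the CO8. Run parallel roots with 0.1% DMSO as the control, matching solvent throughout. Acetazolamide strengthens the reactive oxygen species (ROS) burst, makes nuclear calcium oscillations start sooner, and makes the calcium response more sensitive to CO8. It triggers no oscillations alone. Protection is only partial, and the drug also inhibits carbonic anhydrases.

Root chitinases likely cause the loss, and preserving CO8 may explain the stronger responses. However, acetazolamide could instead make roots generally more responsive, for example by altering cell pH. Report results with and without it, and do not call the treated value the true sensitivity.

Before using the drug to estimate ROS sensitivity, test CO8 and the non-chitin elicitor flg22 at doses giving clear but submaximal bursts. Run both, plus blanks and tissue-free peroxide wells, with and without acetazolamide at matched pH. If only the CO8 response rises, preservation is the likelier explanation, so keep both conditions. If the flg22 or peroxide signal changes, do not estimate sensitivity with the drug. If nothing changes, omit it from ROS assays, although CO8 may still be disappearing. This check does not cover calcium responses.

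The loss, its inhibition and the calcium effects are established for M. truncatula seedling lateral roots, and the stronger ROS burst for primary root segments given 1 µM CO8. Do not assume that CO8 is stable, or disappears equally fast, with other species, tissues or solution volumes. You can follow it roughly by MALDI-TOF mass spectrometry of timed samples.

Omit the inhibitor when you want the root's natural response, when measured CO8 stays steady, or when you only need to know whether a mutant loses the clear wild-type response to an ample dose. Wild-type roots give calcium oscillations at 10 nM CO8 without it. When you need to slow CO8 loss, use acetazolamide before and during exposure, and report the solvent control beside it.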